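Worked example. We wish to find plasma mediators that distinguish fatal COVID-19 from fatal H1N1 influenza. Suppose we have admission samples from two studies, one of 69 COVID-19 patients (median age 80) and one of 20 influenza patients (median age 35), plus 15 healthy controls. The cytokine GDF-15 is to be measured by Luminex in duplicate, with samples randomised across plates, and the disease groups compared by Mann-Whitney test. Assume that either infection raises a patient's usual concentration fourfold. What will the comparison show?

Because both infections multiply a patient's usual concentration by four, the ratio between your groups will be whatever it was before they fell ill. The comparison therefore depends on whether people aged 80 and 35 normally have similar GDF-15.

For many cytokines, an age effect would be small beside the response to severe infection. GDF-15, however, is among the plasma proteins most strongly associated with age. As rough figures, a typical 35-year-old has about 400 to 500 pg/mL and a typical 80-year-old about 1,200 to 1,800 pg/mL. Kidney impairment, heart failure, diabetes and metformin raise it further, and all are more common in older patients. Any sex imbalance should matter much less.

Multiplying by four gives roughly 1,600 to 2,000 pg/mL in influenza and 5,000 to 7,000 pg/mL in COVID-19. That approximately threefold gap is large relative to the usual spread within an age group, and 69 patients against 20 should detect it readily. Duplicates and plate randomisation cannot remove it, because the concentrations really differ. Nor can one small control group supply the right baseline for both cohorts. If your controls are young, COVID-19 will appear to cause a roughly twelvefold rise and influenza a fourfold one.

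Expect the Mann-Whitney test to show significantly higher GDF-15 in COVID-19, by around threefold, even though the two infections have identical effects. You should not report that as a mediator distinguishing the diseases. Compare each patient with age-matched reference values measured on the same assay, or with their own pre-illness sample if one exists, and both groups should then show about a fourfold rise. You can also model log concentration with age and renal function, but with so little age overlap the adjustment will rest largely on extrapolation. A convincing disease comparison needs older influenza patients or younger COVID-19 patients.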